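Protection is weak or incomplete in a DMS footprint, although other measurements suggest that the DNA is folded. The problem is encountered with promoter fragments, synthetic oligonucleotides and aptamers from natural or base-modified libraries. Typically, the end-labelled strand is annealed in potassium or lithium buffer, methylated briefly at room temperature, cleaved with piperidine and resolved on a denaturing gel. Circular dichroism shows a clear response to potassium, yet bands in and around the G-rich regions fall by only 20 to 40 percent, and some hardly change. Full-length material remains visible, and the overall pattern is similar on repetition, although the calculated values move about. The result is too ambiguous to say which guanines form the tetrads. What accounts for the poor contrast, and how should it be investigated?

The likeliest explanation is a mixture of structures. Circular dichroism shows that some quadruplex forms, but not that every molecule folds or uses the same guanines. A guanine that occupies a tetrad in a third of the molecules is only about a third protected. This is especially common with more than four G-tracts or tracts of unequal length, and unchanged guanines may simply be in loops.

Overmethylation comes next, since visible full-length material does not establish single-hit conditions. Run a time course, such as 0.5, 2 and 5 minutes with 0.2% DMS, and use points leaving 70 to 80% uncut. Quench with excess mercaptoethanol and precipitate immediately, because surviving DMS methylates the DNA as it unfolds. Probing on ice for longer can reduce transient opening.

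Background cleavage also dilutes protection, particularly in damaged or base-modified strands. Run untreated and piperidine-only lanes in both salts. If bands appear without DMS, repurify the strand or soften the cleavage, and subtract what remains. Modified bases could give bands that are mistaken for unprotected guanines, so check assignments against a G+A ladder and the unmodified sequence. If the strand contains 5-aminoallyl-dU, expect bands at those residues in both the DMS lanes and a formic acid ladder. Count them when numbering, but leave them out of the protection scores.

The wandering values suggest a quantification problem as well. Use unsaturated scans, normalise to guanines outside the structure or to total lane signal, and average three independent reactions. Include a denatured reference, as some folding can persist in lithium.

The quickest discriminating experiment is that time course with the background lanes and a known quadruplex, such as Pu22 from MYC, alongside. Poor protection in the control implicates the procedure. Strong protection there points to the sample, so anneal slowly in 100 mM KCl and check melting in the probing buffer. Circular dichroism uses much more DNA and may be reporting multimers, while in double-stranded promoter fragments the duplex competes with folding.

If protection remains partial, methylate first, separate the species on a native potassium gel and cleave each separately. For conformers that comigrate, use G-to-T substitutions to isolate one fold, or turn to NMR.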